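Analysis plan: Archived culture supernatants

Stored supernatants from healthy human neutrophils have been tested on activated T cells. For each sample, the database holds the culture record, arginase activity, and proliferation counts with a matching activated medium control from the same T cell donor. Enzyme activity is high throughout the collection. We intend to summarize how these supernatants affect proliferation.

We will group samples by conditioning time before averaging, because pooling could blend opposite effects. Neutrophils release a small stimulatory factor within minutes, whereas arginase needs days to deplete arginine. Samples harvested by 24 hours are thus predicted to enhance proliferation despite their enzyme activity, and those harvested at 48 to 72 hours to suppress it, unless cultures were sparse. Within each time and density, we will report sample counts divided by control counts. These boundaries are only lightly established, so we will plot that ratio against time to see where it crosses one.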